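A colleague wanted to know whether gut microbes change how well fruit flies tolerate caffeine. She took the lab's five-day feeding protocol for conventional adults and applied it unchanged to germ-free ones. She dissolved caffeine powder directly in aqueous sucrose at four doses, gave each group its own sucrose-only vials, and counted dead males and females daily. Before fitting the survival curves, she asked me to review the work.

Reusing a protocol becomes risky when it carries DMSO along with the compound. At 2.5%, that solvent can kill germ-free adults while sparing conventional ones, making microbes seem to detoxify the compound. Such assays should start near 0.25%, with the vehicle checked in every microbial condition.

Her caffeine went straight into sugar water, so there is no DMSO to reduce, and her sucrose-only vials already serve as vehicle controls. I told her to fit the curves as planned, measure caffeine's effect against each group's own control, and compare those effects.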